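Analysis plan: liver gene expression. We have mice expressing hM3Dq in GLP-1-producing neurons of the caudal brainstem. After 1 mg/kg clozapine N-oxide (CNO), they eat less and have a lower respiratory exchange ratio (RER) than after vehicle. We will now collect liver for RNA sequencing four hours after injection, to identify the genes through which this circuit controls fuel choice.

The default would be to keep the existing dose and compare CNO livers with vehicle livers. However, 1 mg/kg can activate brainstem neurons strongly enough to cause a torpor-like state, in which mice cool, eat little and rely on fat. Our gene list could then describe general metabolic suppression. We will therefore settle the dose before collecting tissue.

1. After three acclimation days and three baseline days in calorimetry cages, we will compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg.
2. We will take body temperature before injection and 2 and 24 hours afterwards, and plot energy expenditure hourly, since daily means can conceal a brief dip.
3. We will sequence at the lowest dose that reduces intake and RER while sparing both temperature and expenditure. This may be near 0.03 mg/kg, but that figure comes from a single neuronal population, so our own series will decide.

If no dose qualifies, we will describe the genes as responding to combined appetite and metabolic suppression, without assigning them to fuel choice.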